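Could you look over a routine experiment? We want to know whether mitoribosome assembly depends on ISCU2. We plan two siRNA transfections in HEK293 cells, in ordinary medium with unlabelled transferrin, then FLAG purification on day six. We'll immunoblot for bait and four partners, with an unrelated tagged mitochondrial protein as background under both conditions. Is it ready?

Your design resembles one in which a treatment feeds the detector by a side route, hiding the loss being sought. In ⁵⁵Fe pull-downs, ISCU2 depletion increases iron import and can raise counts despite a real cluster, probably through iron aggregates. That isn't seen by every laboratory, so check lysate and control-resin counts if you ever label, and test specificity by depleting the ligating subunits.

That artifact requires a readout that detects iron. You have no iron label, and your antibodies detect proteins, so it can't supply your signal. Go ahead, normalise each partner to recovered bait, and compare knockdown with control.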